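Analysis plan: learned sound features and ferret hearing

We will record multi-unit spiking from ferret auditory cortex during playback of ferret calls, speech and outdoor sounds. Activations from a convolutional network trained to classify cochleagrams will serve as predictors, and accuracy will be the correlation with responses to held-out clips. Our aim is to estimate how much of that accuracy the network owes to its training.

The control will be the same architecture at default initialization, over several seeds, with identical fixed preprocessing and no trained weights, biases or normalization statistics. Shuffling trained weights lowers control scores and exaggerates training's contribution in a cochleagram-input ResNet50 predicting squirrel monkey spiking, especially for vocalizations. That penalty is not established in ferrets, but we will avoid the risk. All networks will get the same readout procedure. For each sound category, we will report the trained score minus the default-initialized score, alongside a linear model of a strong cochleagram.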